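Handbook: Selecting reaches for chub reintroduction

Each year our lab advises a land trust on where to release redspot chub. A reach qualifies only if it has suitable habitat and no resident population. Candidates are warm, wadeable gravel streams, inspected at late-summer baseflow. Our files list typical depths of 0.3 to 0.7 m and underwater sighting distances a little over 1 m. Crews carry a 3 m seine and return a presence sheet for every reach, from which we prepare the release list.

A blank sheet can mean that chub were present but missed, and a small seine generally misses open-water minnows more often than a snorkeler does. Snorkeling often yields double or triple the detections, though not everywhere. Each false absence risks a release on top of a resident population.

1. Measure visibility horizontally underwater, and snorkel if it is above 1 m. Do not switch to the seine because the reading is marginal. Poorer clarity costs the net detections as well, and only snorkeling improves with depth, up to around 0.4 m.

2. Use capture methods below 1 m visibility, in reaches too shallow to snorkel, or when specimens are needed. Visual records are useful only when fish can be seen and named.

3. Search 100 to 200 m in good daylight, heading upstream at about 2 m per minute. Assign one or two observers to lanes according to width, and slowly walk and scan patches that will not cover a mask. This leaves no wadeable habitat unsearched.

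4. Return at least once that season, and write down clarity, depth, velocity and temperature every time. Repeat visits reveal how often fish are overlooked, and conditions change that rate. Swift water, for instance, hampers both methods.

5. For any untested species, snorkel and then seine a subset of reaches. The advantage is established for few fishes and may not extend to bottom dwellers or those in cover. The net goes second because it disturbs the site.

6. Fit an occupancy model with logit detection depending on species, method, the recorded conditions and depth squared. Interact method with species, clarity and depth, because the methods can respond differently.

7. Before listing a reach as vacant, calculate (1 − p)^k, the chance of overlooking residents in k independent visits at detection p. To get below 5%, you would need four visits at p = 0.6 but fourteen at p = 0.2. If the uncertainty interval leaves a miss plausible, add visits or another method before recommending a release.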